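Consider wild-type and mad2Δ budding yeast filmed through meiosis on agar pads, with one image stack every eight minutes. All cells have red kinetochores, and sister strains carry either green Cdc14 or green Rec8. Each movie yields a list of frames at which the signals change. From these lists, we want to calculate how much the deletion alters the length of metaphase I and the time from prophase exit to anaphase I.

Let kinetochores recluster at prophase exit at time P, split at metaphase entry at S, and begin moving poleward at A. Metaphase lasts M = A − S.

A marker that changes at A + e reports M + e. The measured difference between genotypes is therefore the true difference plus e(mutant) − e(wild type). The error cancels only if the marker keeps the same relation to anaphase in both.

Cdc14 release fails this condition. It follows S in wild type and mad3Δ but often precedes S in mad2Δ and mad1Δ, giving an impossible negative metaphase. Discarding those cells would merely select against the phenotype.

Cohesin cleavage is what lets homologs part, so bulk Rec8 loss should keep e near zero. We therefore set A at the first frame of its sharp, lasting fall, and verify this against poleward movement in each genotype.

Finally, A − P = (S − P) + M. Deleting MAD2 raises the first term and lowers the second. The sum cannot recover either change, so we report both terms with it.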